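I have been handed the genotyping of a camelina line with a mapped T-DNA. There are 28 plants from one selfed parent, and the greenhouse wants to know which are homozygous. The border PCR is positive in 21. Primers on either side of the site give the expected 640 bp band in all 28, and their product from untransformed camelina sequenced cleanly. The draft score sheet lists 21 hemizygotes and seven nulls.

A third of the carriers ought to be homozygous. The chance of getting none is (2/3)^21, about 0.02%, so I can't sign this sheet.

Camelina is hexaploid. In untransformed DNA, the perfectly matched site can outcompete its homeologs, which would explain the clean read. Once T-DNA makes both copies too long to amplify, a homeolog could supply that 640 bp band.

What I need most is the sequence of the flanking band from the carriers themselves. I'll align the three subgenome copies and compare each read at the distinguishing bases, using the genomic part of the border product to identify the target. Target sequence supports a hemizygote. Consistent homeolog bases mean a probable homozygote.

If I find homeolog reads, I'll redesign with more 3' mismatches to those copies, check that the suspects lose the band while hemizygous siblings keep it, and save one homozygote as a negative control.

If every read is on target, the insertion itself may be abnormal. I would then test both junctions, stop assuming Mendelian ratios, and ask for another line.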